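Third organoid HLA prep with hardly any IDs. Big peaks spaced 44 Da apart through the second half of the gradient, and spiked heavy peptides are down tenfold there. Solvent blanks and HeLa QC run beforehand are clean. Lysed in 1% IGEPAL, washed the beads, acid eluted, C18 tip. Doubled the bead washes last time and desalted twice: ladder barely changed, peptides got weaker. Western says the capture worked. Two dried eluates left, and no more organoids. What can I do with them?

I'd clean them up on a hydrophilic interaction (HILIC) tip. The ladder is almost certainly IGEPAL suppressing ionisation. It elutes with peptides on C18, so desalting again only loses peptides, but it washes through HILIC.

1. Rehearse on a little HeLa digest containing your heavy peptides and a trace of IGEPAL. Proceed when the ladder disappears and the heavy signals recover.
2. Pack 10 µL of polyhydroxyethyl aspartamide resin over glass fibre. Rinse with 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water, then twice with binding solvent.
3. Dissolve one eluate in 10 µL of 200 mM ammonium formate, pH 3, and add 90 µL acetonitrile. Load slowly and keep the flow-through.
4. Wash with 100 µL of binding solvent.
5. Elute twice with 100 µL of 50% acetonitrile with 0.2% acetic acid. Dry, redissolve and inject without another C18 step.

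Keep the second eluate frozen until you've seen the result, and check the LC column is clean before injecting. PEG from plastics or reagents gives the same spacing, but HILIC should reduce that too.

A strong cation exchange StageTip also removes both, though peptides without basic residues may recover less well. Condition with acetonitrile, then elution solvent. Equilibrate and load in 30% acetonitrile with 0.5% formic acid (50 µL of sample). Wash three times with 100 µL of 80% acetonitrile with 0.1% formic acid, then once with 0.1% formic acid. Elute twice with 30 µL of fresh 5% ammonium hydroxide in 50% acetonitrile.

If rehearsals show heavy losses, try carboxylate magnetic beads (SP2), binding and washing at 95% acetonitrile or above and eluting in 2%.

For future preps, use detergent-free final washes and move the beads to a fresh tube before elution.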